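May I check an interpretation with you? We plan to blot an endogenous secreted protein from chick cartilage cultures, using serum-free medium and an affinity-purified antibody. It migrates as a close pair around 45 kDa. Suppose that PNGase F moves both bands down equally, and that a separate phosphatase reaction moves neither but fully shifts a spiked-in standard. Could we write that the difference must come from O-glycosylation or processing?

That sentence treats two separate removals as equivalent to removing both things together. They need not be equivalent when the things share a molecule, since whichever remains may screen the other from an enzyme or mask its contribution to mobility.

Your downward shift would show that N-glycans are present, and so were present throughout the phosphatase reaction. The standard would vouch for the enzyme in that tube, but not for your protein's response. You could end up publishing the wrong modification.

For now you could write, "Phosphatase did not alter the mobility of the glycosylated protein, and the role of phosphorylation remains unresolved." An overexpressed Golgi protein can give exactly your pattern and yet run as one band after both enzymes. Why is uncertain, and whether an endogenous chick protein does so needs testing.

Denature some medium, add nonionic detergent, digest with PNGase F, and follow with phosphatase and its cofactors. Run it beside identically handled mock and single digests. If it gives one band containing the signal of the two in the PNGase F lane, phosphorylation is probably responsible. If two remain after complete digestion, your alternatives become stronger candidates, although resistant phosphate is still possible.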